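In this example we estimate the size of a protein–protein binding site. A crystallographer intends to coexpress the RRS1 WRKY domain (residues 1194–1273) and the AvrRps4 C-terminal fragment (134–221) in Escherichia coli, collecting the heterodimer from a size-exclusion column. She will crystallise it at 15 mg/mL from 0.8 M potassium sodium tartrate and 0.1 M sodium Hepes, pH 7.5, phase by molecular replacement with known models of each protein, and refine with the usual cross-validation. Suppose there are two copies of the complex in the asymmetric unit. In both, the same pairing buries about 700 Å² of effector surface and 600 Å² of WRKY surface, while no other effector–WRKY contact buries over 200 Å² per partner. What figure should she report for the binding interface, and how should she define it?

Buried area is calculated by rolling a water-sized probe, usually of radius 1.4 Å, over each protein alone and then over the complex. The solvent-accessible surface lost on binding is the buried area, and it can differ between partners because their shapes differ.

A crystal also contains packing contacts, so could this pairing be a product of concentrated protein and salt? That would require the heterodimer, already formed in solution and collected by size exclusion, to give up its real interface and adopt the same false one in both independent copies. The only alternatives bury 200 Å² or less per partner, too little to plausibly hold a complex together through a column. The large, repeated contact is therefore the binding interface.

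She should report **about 700 Å² of solvent-accessible surface buried on AvrRps4 and 600 Å² on the WRKY domain, or 1,300 Å² in total per heterodimer**. As a single interface area, defined as half that total, the figure is **about 650 Å²**. She should state that convention and exclude the small lattice contacts.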